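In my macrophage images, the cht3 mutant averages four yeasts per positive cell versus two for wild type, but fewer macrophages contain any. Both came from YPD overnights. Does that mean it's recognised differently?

Not on that evidence. My best bet is that the mutant is arriving in clumps. Cht3 is the main chitinase separating mother from daughter in Candida albicans, so the deletion tends to form short chains in YPD broth. At the same cell number, you add fewer separate particles, so fewer macrophages meet one, but each encounter delivers several yeasts. That would give exactly your pattern.

Check the inoculum first, prepared just as it was for infection. Stain with calcofluor white and count cells per particle for about 200 particles per strain. If mutant particles contain roughly twice as many cells, that could explain the whole difference. In your existing images, look for yeasts joined at the neck, and calculate total yeasts per 100 macrophages, including the empty ones. Similar totals would suggest the same uptake distributed differently.

Unequal dosing is the next possibility, since OD and colony counts both mislead with chains. Count individual cell bodies in a chamber instead. Also make sure the yeasts are really inside, because clusters can sit on the surface. Prelabel with FITC, then add calcofluor briefly at the end, without permeabilising, to mark external cells.

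For the repeat, I'd grow both strains on nutrient-poor Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), where the mutant can separate normally. Grow at 30°C for 24 hours, restreak for 14 hours, and wash straight into PBS. Separation isn't guaranteed, so recount cells per particle. If chains persist or you need YPD cells, disperse both strains identically with chitinase, since sonication alone may not break the septa, and confirm separation and viability. Use about one yeast per macrophage, spin them down briefly to even out settling, and score at 15 and 30 minutes, before germ tubes complicate things. Run three independent experiments, ideally with a complemented strain. If the chains won't separate, match particle numbers and compare uptake of particles of similar size.

A difference that survives those controls could well reflect recognition. I'd then measure binding on ice or with cytochalasin D, and stain exposed beta-glucan with Fc-Dectin-1 and chitin with wheat germ agglutinin. Use untreated cells for that staining, since dispersal, especially with chitinase, can alter the surface. Match the medium and growth phase to your inoculum too, because a wall difference in broth may not carry over to plates.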